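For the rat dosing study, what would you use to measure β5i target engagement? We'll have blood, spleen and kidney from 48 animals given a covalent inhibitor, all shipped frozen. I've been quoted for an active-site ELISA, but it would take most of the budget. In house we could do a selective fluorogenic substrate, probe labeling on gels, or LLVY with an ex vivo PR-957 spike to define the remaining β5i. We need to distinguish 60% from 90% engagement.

I'd use the selective substrate, Ac-ANW-AMC. Covalent inhibition survives freezing and dilution, and triplicate initial rates should readily separate 40% from 10% remaining activity. LLVY with a spike relies on a small difference between large signals, especially in kidney.

Normalize to protein and vehicle animals, subtracting each sample's background after a saturating PR-957 spike. First test rat tissue by mixing untreated and fully inhibited lysate, with free inhibitor removed, to mimic 60% and 90% engagement. Titrate PR-957 too, to check that constitutive β5 isn't contributing. Confirm saturation in kidney itself, since its β1-β2-β5i intermediate proteasomes may need more PR-957 than spleen immunoproteasomes, though that's uncertain in rat.

Confirm a subset on probe gels, and switch to those for kidney if its signal is too weak. If possible, isolate PBMCs before freezing, because hemoglobin quenches AMC and red cells add constitutive proteasome. I'd only pay for the ELISA if both methods fail.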